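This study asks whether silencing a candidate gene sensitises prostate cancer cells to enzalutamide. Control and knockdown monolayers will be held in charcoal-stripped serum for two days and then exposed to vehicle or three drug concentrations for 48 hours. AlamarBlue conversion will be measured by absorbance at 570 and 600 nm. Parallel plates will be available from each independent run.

The primary outcome will be DNA content from parallel plates. Enzalutamide can increase dye conversion dose-dependently in such cultures while DNA and ATP stay constant or decline slightly, which could conceal sensitisation. Absorbance follows the same reaction as fluorescence, and cell-free controls cannot correct a cellular effect.

Within each knockdown or control group, we will normalise background-corrected readouts to stripped-serum vehicle and compute R = relative dye conversion / relative DNA. Because prior evidence is sparse, R will be estimated in every run. Increased conversion without increased DNA will not count as growth.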